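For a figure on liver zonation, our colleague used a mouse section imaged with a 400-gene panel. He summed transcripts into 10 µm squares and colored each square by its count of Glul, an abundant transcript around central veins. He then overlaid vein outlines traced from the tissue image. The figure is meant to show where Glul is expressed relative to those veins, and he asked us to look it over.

The grid suits this figure. Fine squares become a concern when counts from a few hundred genes are passed to independent component analysis to discover cell-type signatures. That task depends on genes varying together, and sparse squares can yield components consisting of a lone gene. One would then try widths near 40 µm and count the genes contributing to each component.

Here he is displaying the measured counts of one gene chosen in advance. Nothing is being inferred from covariation, so there is no signature to fall apart. Glul is also confined to a rim only a few hepatocytes thick, whose edge would be smeared by much coarser squares.

He should keep the 10 µm grid and finish the figure normally. That means checking that the vein outlines are aligned with the transcript coordinates, masking areas outside the tissue, and adding a scale bar and a color key in transcripts per square. Tissue squares with zero counts should remain visible, since they show where expression ends. The caption should describe the image as Glul transcript density.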